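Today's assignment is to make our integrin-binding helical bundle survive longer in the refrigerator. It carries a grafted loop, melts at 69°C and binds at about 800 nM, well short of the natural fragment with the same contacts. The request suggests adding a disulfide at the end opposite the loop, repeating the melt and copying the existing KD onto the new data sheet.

I cannot copy that KD. A heat-resistant bundle may still have splayed helices, and joining their far ends could realign the loop. Binding might tighten more than tenfold, beyond what a nearby crosslink achieves. The evidence for this is limited, so I need my own comparison. I will make a scaffold-only pair across the far ends of the two loop-bearing helices, a pair at the graft junctions, and a pair from the loop to the remaining helix. Then I will titrate each monomer beside the parent and choose by affinity and off-rate.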